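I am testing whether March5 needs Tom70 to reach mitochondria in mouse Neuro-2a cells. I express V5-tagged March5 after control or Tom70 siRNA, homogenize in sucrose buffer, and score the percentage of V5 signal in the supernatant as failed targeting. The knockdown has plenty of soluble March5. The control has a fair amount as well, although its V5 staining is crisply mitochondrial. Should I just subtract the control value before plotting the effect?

The telling detail is that your control looks mitochondrial under the microscope yet yields soluble March5. The tagged protein can be shed from mitochondria in considerable amounts during fractionation, in spite of its four transmembrane helices. Your supernatant may therefore mix protein that never arrived with protein lost after lysis. Subtraction is unsafe because that loss has no fixed size and may differ between conditions.

Try to limit the loss at its likely source. The extracting ATPase p97/VCP may still be operating in your homogenates, and a protease cocktail will not restrain it.

1. Harvest each siRNA group without drug pretreatment, which would interfere with real relocation, and divide it into two tubes.
2. Give one tube lysis buffer with the p97 inhibitor NMS-873, using 10 µM to begin with. Give the other vehicle buffer. Homogenize immediately on ice.
3. Once nuclei are removed, take a mitochondria-rich pellet at 3,000 × g and a peroxisome-rich pellet at 100,000 × g, keeping the soluble remainder.
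4. Immunoblot input and fractions at equal cell equivalents for V5, TOM20, PMP70 and LDH. The heavy pellet will carry some peroxisomes, but the light one should have very few mitochondria.
5. Score soluble V5 over the V5 summed across all three fractions, after checking that sum against the input. To follow peroxisomal enrichment, separately score the light pellet over both pellets.

If the drug weakens the control's soluble band, that band probably arose at least partly on the bench. If the band persists, adjust the concentration and ask whether it strengthens in homogenate left standing. Treat this as a test in your mouse cells, since the p97 explanation is a hypothesis and the inhibitor's effect has not been separated from that of the spin scheme.

Your knockdown signal may well be genuine, because Tom70 depletion can leave most March5 soluble. Support that conclusion by showing diffuse signal in intact knockdown cells, with endogenously tagged March5 if possible.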